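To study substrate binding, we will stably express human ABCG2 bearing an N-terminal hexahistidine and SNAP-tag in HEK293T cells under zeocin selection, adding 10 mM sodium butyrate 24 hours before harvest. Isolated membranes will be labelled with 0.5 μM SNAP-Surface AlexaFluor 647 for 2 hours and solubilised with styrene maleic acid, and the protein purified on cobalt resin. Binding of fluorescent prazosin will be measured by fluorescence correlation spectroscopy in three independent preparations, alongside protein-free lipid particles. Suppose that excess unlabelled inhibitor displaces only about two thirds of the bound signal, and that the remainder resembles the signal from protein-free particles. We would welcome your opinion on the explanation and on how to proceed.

I first ask what counts as bound in this measurement. Correlation spectroscopy sees fluorescent prazosin diffusing slowly, whether it sits in the ABCG2 cavity or in the surrounding lipid and polymer. Prazosin carrying a hydrophobic dye should partition into those discs to some extent, and an inhibitor would not compete that away. So I would expect a residual signal like that of protein-free particles.

Could the remainder instead be ligand on ABCG2 that the inhibitor fails to displace, through insufficient occupancy or a separate site? That would leave signal above the protein-free level. To explain much of the remaining third, it would require the empty particles to greatly overstate the background, which is unlikely if particle concentration and lipid composition are reasonably matched.

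I also wonder whether excess hydrophobic inhibitor could lower the signal by disturbing the discs. It would have to strip out most of their ligand and happen to stop at the protein-free level, which seems a poor explanation at ordinary micromolar doses. An unchanged diffusion time for the AlexaFluor 647 label would readily confirm that the particles remain intact.

I read the displaceable two thirds as specific binding to ABCG2 and the remainder as nonspecific partitioning into the lipid and polymer particle. I would proceed as planned, defining specific binding as total minus the signal with excess inhibitor at each prazosin concentration, with solvent and particle amounts matched and empty particles run with and without inhibitor. I would then fit that difference against measured free ligand to obtain the affinity. There is no need to pursue complete displacement.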